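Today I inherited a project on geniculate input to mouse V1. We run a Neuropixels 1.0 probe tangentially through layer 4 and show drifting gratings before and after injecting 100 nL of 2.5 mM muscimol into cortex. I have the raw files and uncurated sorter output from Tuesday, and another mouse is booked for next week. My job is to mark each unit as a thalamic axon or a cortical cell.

Most people would start by calling the unaffected units axons and the strongly suppressed ones cortical. But thalamic axons can themselves lose around 80% of their spikes under cortical muscimol, for reasons that remain unsettled. I could end up filing nearly all of them as cortex. What I need is leftover firing amid near silence, together with the right waveform.

First, I will curate gently. Axonal troughs are only around 25 µV, so small size, extra peaks, wide spread or an automatic multiunit label will not disqualify a cluster.

Second, I will average up to 50,000 raw spike-band snippets per unit on every channel, correct the sampling offsets, and view several milliseconds with the scale clipped near 5 µV. I want a quick spike followed by a second peak lasting over 1 ms across more than 10 channels. Narrowness alone could just mean an interneuron.

Third, I will keep only stretches where cortical cells nearly stopped, and drop units whose waveforms changed. I will tabulate the remaining rate and the retained fraction, which is rate after divided by rate before. Roughly 0.2 for axons and 0.02 for local cells are my guides. There is no validated cutoff, so the comparison that counts is with neighbors in that session.

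Fourth, next week I will follow muscimol with 100 nL of 100 µM tetrodotoxin in the dorsal lateral geniculate nucleus. Real geniculate axons should then stop.

Fifth, I will assign labels. Waveform plus residual firing earns "putative", which is as far as Tuesday's data can go. Thalamic silencing earns "confirmed". Conflicts stay unclassified, since underdosed local cells also keep firing.

Finally, I will see whether my candidates cluster near layer 4 and have lower Fano factors (spike-count variance over mean) across repeats. Other labs' results are mixed, so I must check the size of the drop in our own confirmed axons.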